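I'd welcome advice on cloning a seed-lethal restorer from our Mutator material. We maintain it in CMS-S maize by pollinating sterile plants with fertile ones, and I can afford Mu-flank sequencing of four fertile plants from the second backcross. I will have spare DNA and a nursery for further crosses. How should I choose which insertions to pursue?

Even the causal insertion sometimes goes undetected in one fertile relative, so requiring all four can lose it. Pursue perfect matches first, then insertions present in three.

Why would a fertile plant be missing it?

Detection can fail, or samples can be swapped. New restorers also arise at many loci, although direct evidence that they explain such plants is thin, and the rate is unknown.

Retest negatives by PCR with controls, then cross confirmed noncarriers to a CMS-S carrier. Normal kernels point to another restorer, so keep that candidate and confirm it with independent alleles.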